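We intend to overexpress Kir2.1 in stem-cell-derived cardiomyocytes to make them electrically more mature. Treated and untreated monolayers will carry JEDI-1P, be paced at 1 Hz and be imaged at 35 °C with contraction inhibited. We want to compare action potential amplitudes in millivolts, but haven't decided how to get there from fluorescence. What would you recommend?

The treatment that separates your groups also puts a new protein next to your measuring device. In any such design, a difference in signal could come from the biology or from a change in the device's sensitivity, and a shared calibration can't tell you which.

There is a specific reason to suspect this pair. In clamped HEK293T cells, Kir2.1 takes 15–30% off the JEDI-1P response and moves its midpoint positive. It probably associates with the sensor, since it suppresses ASAP-type indicators even when it cannot conduct. The effect in cardiomyocytes is unmeasured, but it could hide a real gain in amplitude in your treated cultures.

Calibrate each group separately, at the expression level used for imaging. Plate some cells sparsely, clamp them from −120 to +80 mV, normalize fluorescence to −120 mV, and fit each cell's amplitude and midpoint. Plot the fluorescence change against current density at −120 mV. Smaller responses at larger currents would suggest interference, and nonconducting Kir2.1-V302M should distinguish that from poor clamp. If responses vary too much for a group curve, try the resistant sensor rEstus2s-A79W. It is slightly slower than its parent, so check its kinetics as well as its curve in your myocytes.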